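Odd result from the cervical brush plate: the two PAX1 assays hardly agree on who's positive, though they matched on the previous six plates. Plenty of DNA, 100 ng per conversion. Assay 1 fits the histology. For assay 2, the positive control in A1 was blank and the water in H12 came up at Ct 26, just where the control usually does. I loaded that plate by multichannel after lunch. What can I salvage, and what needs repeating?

The assay 2 plate was almost certainly rotated 180 degrees during loading or reading, which swaps A1 and H12. You can probably salvage everything, and assay 1 stands if its controls passed.

Keep the original export and remap a copy, swapping rows A with H, B with G and so on, and turning each column number into 13 minus that number. Check that any other controls or empty wells fall into place and that agreement with assay 1 returns.

If so, confirm by rerunning about four positives and four negatives whose calls changed, and document the correction. If disagreement remains, only some columns may have been reversed, so repeat all of assay 2 from the existing converted DNA. Next time, mark A1 and place controls asymmetrically.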